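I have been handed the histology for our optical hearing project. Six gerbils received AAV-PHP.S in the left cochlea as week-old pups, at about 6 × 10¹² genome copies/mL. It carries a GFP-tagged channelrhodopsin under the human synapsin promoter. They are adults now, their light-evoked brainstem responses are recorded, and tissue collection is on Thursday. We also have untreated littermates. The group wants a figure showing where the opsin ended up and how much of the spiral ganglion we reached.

My first thought was to count only neurons, but the promoter does not justify that. After neonatal injection at this dose, I should expect most inner hair cells to be labelled too, even though they lack synapsin. Our usual thin mid-modiolar cryosections cross the hair cell row and catch only a few cells per turn, so I could easily miss this. I need a stretch of the row lying beside the neurons that innervate it.

I will fix both cochleae in 3.7% formaldehyde for an hour and decalcify in 0.12 M EDTA for seven days. Then comes the step that matters most: cutting 220 µm vibratome sections perpendicular to the modiolus, at 0.02 mm/s and 0.6 mm amplitude. For each turn, I will keep one containing both row and ganglion.

After blocking for two hours in 16% goat serum with 0.6% Triton, I will incubate for 72 hours at 4°C with chicken anti-GFP (1:500), guinea pig anti-parvalbumin for neurons (1:200) and rabbit anti-calretinin for inner hair cells (1:500). Some neurons also contain calretinin, so I must check position. Secondaries take 48 hours, followed by clearing and mounting in FOCM.

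I need 30 µm confocal stacks at 40×, stepping 1 µm for neurons and 3 µm for hair cells. I will count total and positive cells per ganglion volume or per 100 µm of row, calling hair cells positive above the non-neural background mean plus two standard deviations.

Injected ears may lose over half their neurons, which flatters percentages. For each cell type, I will therefore use densities to report survival (total/control), transduction (positive/total) and yield (positive/control). The littermates are my controls, because vector can reach the right ear.

If hair cells carry opsin, I will request comparison recordings from ears whose hair cells were ablated with kanamycin before attributing our responses to direct neuronal activation.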